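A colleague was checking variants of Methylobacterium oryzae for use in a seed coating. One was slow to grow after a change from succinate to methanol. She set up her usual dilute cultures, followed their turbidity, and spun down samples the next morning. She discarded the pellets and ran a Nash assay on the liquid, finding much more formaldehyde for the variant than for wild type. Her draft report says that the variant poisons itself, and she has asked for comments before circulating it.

Repeat the experiment, measuring formaldehyde in the pellets and viability in the same cultures. The liquid cannot distinguish an overloaded cell from one that lets metabolites escape too easily. The latter can lag and release several times the usual amount while staying alive with a normal internal pool.

Seed both strains at about OD600 0.2, because dilute, stalled cultures provide too little material. Keep lanthanides identical, as they can cut internal peaks to roughly a third. Allow more than 5 mL per sample and collect every two to three hours across the lag. A single morning sample could miss the internal peak, and even wild type may rise briefly.

At each collection, note OD600 and plate for colony counts. Immediately centrifuge 5 mL at 16,000 × g and reserve all the liquid for Nash and formate measurements. Take up the pellet in 25 mM Tris-HCl, pH 8.0, containing 150 mM NaCl. Record the volume, choosing it in a pilot so that wild type reads clearly above blank. Bead-beat five times for one minute, icing for two minutes after each round, and spin out the debris.

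In three wells, combine 50 µL lysate with 50 µL of 34 mM Purpald in NaOH. After 20 minutes, add a constant volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards. Multiply the concentration by resuspension volume, then divide by total cell volume, obtained from cell number and microscopy. Check spike recovery, and estimate carryover as leftover medium volume × external concentration.

The draft's claim gains support if internal formaldehyde exceeds wild type as viability falls, especially if methanol consumption pauses. If both remain normal while external formaldehyde and formate climb, propose carbon loss. Word either conclusion cautiously, since these patterns rest on correlations in a few mutants of a related species, and lysates mix periplasm with cytoplasm.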